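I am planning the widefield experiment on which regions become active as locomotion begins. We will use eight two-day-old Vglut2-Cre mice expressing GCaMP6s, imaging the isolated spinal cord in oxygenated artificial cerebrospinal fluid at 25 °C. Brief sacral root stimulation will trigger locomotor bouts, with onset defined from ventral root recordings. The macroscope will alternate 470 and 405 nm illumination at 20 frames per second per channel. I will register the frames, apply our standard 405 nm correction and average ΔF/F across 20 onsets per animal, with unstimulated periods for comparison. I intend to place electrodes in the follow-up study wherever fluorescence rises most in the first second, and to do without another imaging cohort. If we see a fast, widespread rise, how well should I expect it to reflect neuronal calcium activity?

An isolated cord has no circulation, so the changes in blood volume and oxygenation that complicate widefield imaging in living animals are absent. There is also no breathing or heartbeat, and with the muscles removed, locomotor output should not move the tissue. Registration should handle small drifts from perfusion.

Activity can still change light scattering through cell swelling, and can alter flavoprotein fluorescence, which is excited at 470 nm and will not be reliably removed by the violet channel. However, both tend to be small and to build over seconds, whereas well expressed GCaMP6s should give a much larger response to a population burst. The 405 nm signal can itself dip slightly when calcium rises, so the correction may modestly inflate the amplitude, but that would not create a response from nothing. Your frame rate is ample for this indicator.

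I am therefore quite confident that a fast, widespread rise will mostly reflect neuronal calcium. Its breadth would not make me suspicious, since glutamatergic neurons are recruited across many segments. It will include processes as well as cell bodies, and will favor tissue near the imaged surface.

The greater risk lies in which neuronal activity it represents. Sacral root stimulation directly excites afferents and their spinal targets, and Vglut2-Cre can label both. If locomotion begins soon after the stimulus, the slow decay of GCaMP6s will carry that sensory response into your first second. Averaging 20 onsets will preserve it, and unstimulated periods cannot separate it from locomotor recruitment because they lack both. The brightest region could thus be a sensory relay that responds whether or not a bout follows.

I would go ahead with these eight animals and your standard correction, with one addition. In each cord, interleave stimuli near the locomotor threshold, so that the same intensity sometimes triggers a bout and sometimes fails. Place the electrodes where the early rise is large and also clearly greater in successful trials than in failures, compared at the same time after stimulation. That should give you sound targets without another imaging cohort.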